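At a glance, I'd have called the clear agar around a swimming Bradyrhizobium colony nearly empty. It can hold about ten million live cells per millilitre. The guess relies on how cloudy broth looks, and possibly thin, hazy agar conceals more cells, while some swim ahead of the visible edge.

Earthworm testing has a similar trap. Watering to a fixed percentage of capacity suits artificial soil, but can leave natural soils too dry, because their fine pores grip the water. In both cases, a yardstick is used away from the material that gave it meaning.

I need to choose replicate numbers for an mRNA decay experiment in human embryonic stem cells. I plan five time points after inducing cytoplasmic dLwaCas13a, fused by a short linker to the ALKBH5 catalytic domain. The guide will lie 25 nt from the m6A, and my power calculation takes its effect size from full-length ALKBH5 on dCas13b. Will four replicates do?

My calculation assumes that a placement which works for one editor works for another, so it will forecast the first editor's success. That fusion is my broth, or my artificial soil. Mine reaches much less far, possibly because the isolated domain clings less to RNA. The true effect is likely to be near zero, and extra replicates would only make a misleading negative look convincing.

So the guide comes before the statistics. For this construct it should cover the methylated adenosine, despite the enzyme's single-strand preference. On the sparse evidence available, stopping 3 nt short is enough to fail. I'll pilot two or three unique 28-nt overlapping spacers, starting with the reverse complement of −14 to +13 around the site, and run SELECT after 24 hours. Allowing for only partial removal, I'll then set replicate numbers from a small decay trial with the best one.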